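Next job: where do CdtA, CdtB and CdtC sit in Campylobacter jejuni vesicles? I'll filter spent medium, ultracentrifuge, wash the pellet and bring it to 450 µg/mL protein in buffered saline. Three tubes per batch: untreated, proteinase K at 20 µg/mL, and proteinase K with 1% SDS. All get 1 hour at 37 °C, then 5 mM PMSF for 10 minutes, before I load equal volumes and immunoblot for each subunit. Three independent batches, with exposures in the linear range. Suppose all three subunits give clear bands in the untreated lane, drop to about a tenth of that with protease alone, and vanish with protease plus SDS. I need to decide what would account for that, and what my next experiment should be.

Your result turns on whether the protease stayed outside the vesicles. Could proteinase K have opened them itself? It trims exposed proteins but does not hydrolyse lipids, and the bilayer normally remains a barrier to an enzyme of about 29 kDa. To explain your blots, it would have to breach roughly 90% of the toxin-bearing vesicles. That is unlikely at 20 µg/mL for an hour without detergent, although a few leaky vesicles are plausible. Digestion after adding sample buffer is similarly unlikely to dominate, given ten minutes in 5 mM PMSF, provided it is fresh and you heat promptly.

The more open question is whether accessible toxin is actually attached to vesicles. Washing removes most soluble protein, but aggregates can pellet alongside them and would give the same digestion pattern.

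I would conclude that about nine tenths of each subunit is exposed to the medium, most likely on the outer vesicle surface, consistent with a surface-associated holotoxin. The remaining tenth could be inside or shielded by membrane association, and its disappearance with SDS cannot distinguish these, because SDS also unfolds proteins.

Next, float the vesicles through an iodixanol density gradient and check that all three subunits travel with an outer membrane marker such as MOMP. Repeat the digestion on that fraction, also blotting for a soluble periplasmic cargo protein, which should survive unless detergent is present. Co-flotation with continued protease sensitivity would establish the surface location, and immunogold labelling of intact vesicles could confirm it independently.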